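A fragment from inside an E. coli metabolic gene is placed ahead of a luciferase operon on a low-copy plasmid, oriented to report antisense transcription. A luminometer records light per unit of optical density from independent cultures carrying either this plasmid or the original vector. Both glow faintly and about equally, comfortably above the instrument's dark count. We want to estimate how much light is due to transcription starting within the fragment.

Let V be the vector's background light. The fusion gives F = B + P, where P comes from the fragment's promoters and B is the background with the fragment present.

Ordinary subtraction yields F − V = P + (B − V). This equals P only if B = V, yet inserted DNA can impede read-through, destroy a junction promoter or change message stability. Whenever the background falls by P, a real promoter yields exactly zero. Replication shrinks random error and leaves B − V untouched.

We therefore need to measure B, by removing P while changing almost nothing else. Keep the fragment's length and junctions, and change the −11 adenine to thymine in every candidate sigma-70 −10 element, sparing regulator sites. Any surviving promoter facing the reporter would contaminate the baseline. Grown alongside the fusion, this mutant gives M ≈ B, so:

P ≈ mean(F) − mean(M), with SE = √(SE_F² + SE_M²).

A reproducibly positive difference indicates activity even when F = V. Because B − V has no established general size or sign, each fragment needs its own mutant. Until M is measured, P remains unresolved.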